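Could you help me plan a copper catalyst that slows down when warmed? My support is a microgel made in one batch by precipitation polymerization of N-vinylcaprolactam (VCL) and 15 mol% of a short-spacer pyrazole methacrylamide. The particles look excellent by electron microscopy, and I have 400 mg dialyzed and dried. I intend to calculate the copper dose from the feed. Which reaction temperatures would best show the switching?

Hold back the copper until you know the composition, because your support may have no switch. A fast-reacting monomer with pyrazoles close to the backbone can shut VCL out instead of gaining a VCL shell. At your loading, expect well-formed particles that are almost entirely comonomer, with far more ligand per gram than the feed implies.

First, take a proton spectrum of a weighed portion in deuterated chloroform with a known amount of benzyl benzoate. Integrate an unobstructed pyrazole peak above 6 ppm. With integrals I and proton counts H, comonomer moles are n = n_standard × (I/H)/(I_standard/H_standard). Neglecting crosslinker, VCL moles are (m − nM)/139.2, for sample mass m in grams and comonomer molar mass M. Base your copper dose on n/m.

Next, measure hydrodynamic size at 20 and 50 °C. An unchanged size with absent poly(VCL) peaks means you must remake the support. Preferably use a long-spacer pyrazole methacrylate, which should follow the feed. Otherwise, add your monomer about three minutes after initiation, accepting some remaining enrichment.

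Once you have reversible collapse, run a full ramp on the copper-loaded particles and pick temperatures on either side of the transition.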